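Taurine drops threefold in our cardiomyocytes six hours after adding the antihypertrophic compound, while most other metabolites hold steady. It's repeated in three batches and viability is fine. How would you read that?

I'd read it as a real, selective loss of taurine, most likely through efflux. The pool normally turns over slowly, so losing two thirds in six hours suggests release, perhaps through volume-regulated anion channels. Reduced uptake through TauT (SLC6A6) comes second, and reduced synthesis is unlikely.

Measure taurine in cells and medium at 0, 1, 3 and 6 hours, using taurine-free medium. Faster release than with vehicle supports efflux, especially if LRRC8A knockdown prevents it. Otherwise, test uptake with labeled taurine. A labeled internal standard will also exclude ion suppression.

Whether it drives the antihypertrophic effect is still open, and less likely if an inactive analog lowers it too. See whether restoring cellular taurine blunts the effect, and whether depleting it with beta-alanine mimics it. Also try taurine across doses without the compound, since an exported metabolite might act from outside. If all three are negative, treat it as a response marker.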